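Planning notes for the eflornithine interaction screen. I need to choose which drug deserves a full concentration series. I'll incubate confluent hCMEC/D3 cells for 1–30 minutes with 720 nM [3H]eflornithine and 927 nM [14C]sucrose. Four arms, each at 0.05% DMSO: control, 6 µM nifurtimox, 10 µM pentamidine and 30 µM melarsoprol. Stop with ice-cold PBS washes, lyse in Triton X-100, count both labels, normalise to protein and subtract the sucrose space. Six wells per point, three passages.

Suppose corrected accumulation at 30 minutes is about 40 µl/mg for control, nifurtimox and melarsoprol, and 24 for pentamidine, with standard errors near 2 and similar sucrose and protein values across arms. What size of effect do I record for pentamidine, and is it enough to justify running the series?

DMSO can alter membrane permeability and transport, but generally at percent levels. At 0.05% (about 7 mM) it is far below that, and all four arms contain the same amount, so it cannot explain a fall confined to pentamidine. Similar sucrose and protein values also argue against differences in leakiness or cell loss.

I will record **a reduction of 16 µl/mg, or 40%, at 30 minutes with 10 µM pentamidine**. The standard error of the difference is about 2.8 µl/mg, making the effect nearly six standard errors. Nifurtimox and melarsoprol show no detectable effect at the tested concentrations. That is ample justification, and pentamidine goes forward to the full series.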